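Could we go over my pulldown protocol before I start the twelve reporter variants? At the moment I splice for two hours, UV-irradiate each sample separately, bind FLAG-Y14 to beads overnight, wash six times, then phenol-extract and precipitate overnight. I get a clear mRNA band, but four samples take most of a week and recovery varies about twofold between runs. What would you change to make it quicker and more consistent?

I'd drop the UV and both overnight steps. The EJC locks onto RNA and survives native IP, and crosslinked RNA can be lost at the phenol interface, which may explain some of your variation.

1. Splice all twelve from one master mix, keeping the two hours and saving 5% as input.
2. Bind to anti-FLAG magnetic beads for 1 to 2 hours at 4°C.
3. Wash four times in 150 mM NaCl, 0.1% NP-40. If you need more stringency, add 1% Empigen BB to binding and washes, checking yield once. Y14 still recovers spliced mRNA without UV.
4. Add a labelled recovery RNA, then digest with proteinase K/SDS for 20 minutes at 50°C.
5. Phenol-extract and ethanol-precipitate with 20 µg glycogen for 30 minutes on dry ice.

Compare old and new protocols once on your standard reporter, including untagged extract. Then quantify spike-corrected mRNA relative to input, with that reporter in every run. Allow about two days.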